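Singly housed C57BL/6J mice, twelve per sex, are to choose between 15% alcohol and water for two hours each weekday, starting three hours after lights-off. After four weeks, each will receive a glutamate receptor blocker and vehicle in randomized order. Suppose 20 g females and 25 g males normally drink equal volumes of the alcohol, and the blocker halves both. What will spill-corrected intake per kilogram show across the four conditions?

Let's follow the alcohol from the bottle to our final number. Liquid leaving the tube is swallowed, dripped or evaporated. Spill correction handles the last two, and any leftover error would have to differ by sex and reach about a fifth of intake to erase the difference we expect. With identical bottles and cages, that is unlikely. Single housing assigns each volume to one mouse.

Next the alcohol reaches the blood while the liver clears it. With water available, might drinking fall short of binge levels? It could, and we would need blood samples to claim that label. But clearance happens after swallowing, and water comes from a separate bottle, so neither changes the grams consumed per kilogram.

Now we convert. At 15% by volume, each millilitre holds about 0.118 g of ethanol. If we take an illustrative 0.5 ml per session, each mouse swallows about 0.059 g. Dividing by 0.020 kg gives roughly 3.0 g/kg for females, and dividing by 0.025 kg gives roughly 2.4 g/kg for males. The blocker brings those to about 1.5 and 1.2 g/kg.

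So, setting vehicle males at 1, we expect vehicle females at 1.25, treated females at 0.625 and treated males at 0.5. Females take 25% more per kilogram under both treatments, and the blocker cuts intake by 50% in each sex. The absolute drop is 25% larger in females simply because they start higher, so it doesn't indicate greater drug sensitivity.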